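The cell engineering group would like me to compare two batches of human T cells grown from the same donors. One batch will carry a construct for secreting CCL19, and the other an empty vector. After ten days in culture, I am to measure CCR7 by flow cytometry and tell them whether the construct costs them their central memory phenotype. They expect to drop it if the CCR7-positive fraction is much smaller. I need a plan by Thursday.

One batch will be bathing in a ligand for the very receptor I'm staining. In inflamed mouse lymph nodes given extra CCL19, bound chemokine masks CCR7 and dims T cell staining, and a brief acid wash largely removes the difference from controls. For cultured human cells, I'll treat that as possible but unproven. Results differ between labs too, so I need my own check.

I'll halve each culture sample, giving one half 0.2 M acetic acid with NaCl and the other an identically handled neutral wash. I'll confirm the salt against an established stripping protocol (0.5 M is conventional, though this method says 0.5 mM). My starting guess is 15–60 seconds on ice, shortened if empty-vector staining falls. Next come neutral buffer, 10 minutes of Fc block at room temperature, and CD4, CD8 and CCR7 staining with isotype controls. I'll record viability, since tolerance of the wash is uncertain.

They'll get both comparisons. If only acid brings the secreting cells toward the empty-vector cells, I'll report masking and tell them not to drop the construct over dim CCR7.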